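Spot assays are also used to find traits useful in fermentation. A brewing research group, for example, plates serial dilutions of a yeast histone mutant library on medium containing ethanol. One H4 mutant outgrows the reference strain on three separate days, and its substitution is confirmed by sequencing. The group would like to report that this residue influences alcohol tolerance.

So far, the tolerance belongs only to that stock. Library strains can acquire other mutations or become diploid, and all three assays would share any such change. Even a large advantage may disappear on reconstruction.

Integrate the mutant and wild-type cassettes separately into a fresh haploid host, and spot several independent isolates of each with and without ethanol. Name the residue as the cause once tolerance reappears and follows the allele through a cross. Check the parents first by flow cytometry against known haploids and diploids, since successful mating does not establish haploidy.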